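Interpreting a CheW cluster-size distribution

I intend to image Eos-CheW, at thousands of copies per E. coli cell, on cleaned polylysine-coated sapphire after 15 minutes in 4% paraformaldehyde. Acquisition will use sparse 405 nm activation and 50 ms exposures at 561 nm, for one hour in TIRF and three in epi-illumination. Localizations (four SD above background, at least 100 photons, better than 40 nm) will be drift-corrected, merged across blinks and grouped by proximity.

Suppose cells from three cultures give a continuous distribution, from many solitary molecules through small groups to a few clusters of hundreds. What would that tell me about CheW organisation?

We're comparing small groups with large ones, so let's ask whether we count them alike. Undetected Eos removes roughly the same fraction from each, shrinking the scale and turning some small groups into singles. TIRF favours the surface near the sapphire, but the longer epi-illumination recovers much of the remainder. Neither effect should turn one preferred size into a continuum spanning hundreds of molecules.

Background doesn't cancel, because false localizations mostly add singles. With thousands of tagged molecules per cell and a cleaned substrate, it should be a small contribution, which we can measure in untagged cells. Unbound CheW and chance neighbours also add singles and tiny groups, but can hardly explain compact clusters of tens to hundreds.

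Finally, we're letting the fusion stand in for native CheW. Strong overexpression or a disruptive tag could alter arrays, but thousands of copies is around the natural abundance, and restored chemotaxis would support normal function.

We can therefore read this as CheW occupying assemblies with no single preferred size, including a few large arrays. That fits stochastic nucleation and growth, although a fixed snapshot doesn't prove the mechanism. We should report sizes as detected molecules, without assuming that every solitary CheW is receptor-bound.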